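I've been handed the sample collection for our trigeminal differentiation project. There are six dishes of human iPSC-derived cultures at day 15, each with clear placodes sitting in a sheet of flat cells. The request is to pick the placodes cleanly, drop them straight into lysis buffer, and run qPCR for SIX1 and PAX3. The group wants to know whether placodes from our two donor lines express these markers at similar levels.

These placodes go straight into lysis buffer, so they have no time to change fate after picking. I would worry about removing the flat cells if I were maturing CGRP-releasing neurons, because those neighbors appear to sustain peptidergic identity over the following weeks. In that case I would replate the whole dish together. Here I only need a snapshot of the placodes at day 15, and RNA from flat cells would muddy it. I'll pick cleanly, lyse promptly and run the qPCR as requested.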